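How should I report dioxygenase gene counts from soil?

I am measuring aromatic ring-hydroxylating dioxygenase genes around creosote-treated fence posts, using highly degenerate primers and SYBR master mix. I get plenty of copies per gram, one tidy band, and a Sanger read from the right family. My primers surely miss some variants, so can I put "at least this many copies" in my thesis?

No, because the error can go either way. Degenerate primers may also copy unrelated soil DNA, and SYBR counts all of it. Your band could hold many different products of similar size, each too scarce to show in a Sanger trace.

First, assay comparable uncontaminated soil from the same field. Readings near that level are not evidence of enrichment.

Next, deep-sequence amplicons from high, low and clean samples, with adapters on all primers in their original proportions. Merge, filter and cluster the reads at about 97% identity. Search a general nucleotide database, since a dioxygenase-only collection cannot name unrelated genes. Start with 70% identity and coverage, then check annotations and a reference tree, as that cutoff may not suit your family.

Multiply each count by its proportion of target reads, both including and excluding unresolved reads as target. This is not a validated correction, but it shows whether your difference from clean soil is fragile. If it is, or the proportion is low, redesign the primers. If you cannot afford sequencing, report "apparent copies" and acknowledge possible inflation.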